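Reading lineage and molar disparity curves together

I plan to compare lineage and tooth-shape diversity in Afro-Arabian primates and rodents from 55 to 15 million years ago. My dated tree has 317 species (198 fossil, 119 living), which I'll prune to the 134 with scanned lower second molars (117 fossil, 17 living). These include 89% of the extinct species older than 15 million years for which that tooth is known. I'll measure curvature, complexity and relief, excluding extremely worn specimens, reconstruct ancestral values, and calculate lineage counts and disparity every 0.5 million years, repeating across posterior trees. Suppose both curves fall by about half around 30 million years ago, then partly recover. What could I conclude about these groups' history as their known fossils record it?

You could conclude that, as their known fossils record it, these groups lost about half their lineages and half their molar disparity around 30 million years ago, and later regained part of both.

Pruning from 317 species to 134 might seem enough to distort that history. However, 102 of the 183 removed species are living ones, whose recent branches mostly fall outside your window. Within it, you retain 89% of the extinct species with a known second molar. To create the fall, omissions would have to be numerous and concentrated just after 30 million years ago, which is unlikely with that coverage and a record consisting largely of teeth.

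The disparity curve adds something to the counts. Losing species at random tends to leave variance in shape roughly unchanged, so a halving on a variance-based measure suggests that distinctive tooth forms disappeared. Because curvature, complexity and relief track food processing, this points to a narrowing of diets followed by partial re-expansion. The spread across posterior trees shows how tightly you can date it.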